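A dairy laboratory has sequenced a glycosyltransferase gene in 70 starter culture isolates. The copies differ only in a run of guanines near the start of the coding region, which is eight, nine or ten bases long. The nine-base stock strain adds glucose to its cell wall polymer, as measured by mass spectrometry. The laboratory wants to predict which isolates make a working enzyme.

Subtract the proven active length from each observed length, giving d = n − 9. Replication slippage adds or removes bases, and ribosomes read triplets, so the frame survives only when d is divisible by three. A nonzero multiple of three would also change the number of amino acids, which can disable an enzyme, so such a length would need an assay.

Here d is only −1, 0 or +1. Every in-frame copy therefore encodes the proven protein, and ordinary frame scoring holds. Call nine ON, and call eight and ten OFF.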